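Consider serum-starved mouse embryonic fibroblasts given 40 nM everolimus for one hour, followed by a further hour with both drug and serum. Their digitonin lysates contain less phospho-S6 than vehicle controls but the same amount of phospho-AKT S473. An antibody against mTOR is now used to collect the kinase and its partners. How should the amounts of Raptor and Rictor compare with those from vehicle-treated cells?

Predict that both will be lower. The familiar acute selectivity of rapalogs for mTORC1 describes signaling, whereas immunoprecipitation measures associations that survive extraction. Everolimus can reduce Rictor recovery while sparing phospho-AKT, and sapanisertib can do the reverse.

For each partner, calculate (partner/precipitated mTOR) with drug divided by the same ratio with vehicle, using four or more matched replicates. A Rictor value below one indicates reduced recoverable association, without proving dissociation in living cells. Support comes mainly from one cell line and detergent, so test other systems directly.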